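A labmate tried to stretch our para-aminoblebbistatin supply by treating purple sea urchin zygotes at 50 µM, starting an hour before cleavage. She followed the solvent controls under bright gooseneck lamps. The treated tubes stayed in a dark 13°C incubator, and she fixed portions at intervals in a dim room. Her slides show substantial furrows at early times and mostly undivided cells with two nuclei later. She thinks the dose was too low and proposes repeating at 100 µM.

The treated embryos formed their furrows in a dark incubator, and only the controls sat under the goosenecks. That matters because several minutes of intense white light can release living embryos from a para-aminoblebbistatin block, even with the drug still in the dish. Had she watched the treated cultures under those lamps, their furrows would have said little about dose. These cultures had no such exposure, including at fixation, so her interpretation stands.

Substantial furrowing followed by failed division is what partial inhibition at 50 µM looks like. She should go ahead with 100 µM, adding the stock to calcium-free seawater while vortexing rapidly and again starting about an hour before cleavage. Her handling needs no change.

In the repeat, she should count furrowed and fully divided embryos separately. Elongation, flattening or a slight waist may appear some 20–30 minutes after the controls cleave, and this is compatible with a good block. Two nuclei are also expected, because nuclear cycles continue with a delay.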